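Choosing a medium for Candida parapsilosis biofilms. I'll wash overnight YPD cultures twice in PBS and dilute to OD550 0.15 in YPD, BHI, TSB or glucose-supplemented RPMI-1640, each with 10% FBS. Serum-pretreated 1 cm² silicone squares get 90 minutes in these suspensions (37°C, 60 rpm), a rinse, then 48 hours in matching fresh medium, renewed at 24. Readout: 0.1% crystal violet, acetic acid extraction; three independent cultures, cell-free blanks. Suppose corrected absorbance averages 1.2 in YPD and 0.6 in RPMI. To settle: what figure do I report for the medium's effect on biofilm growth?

Because the cells attach in the test media, your comparison includes both adhesion and later growth. Could unequal seeding explain the whole gap? It would take roughly twice the attachment in YPD, with that advantage preserved for 48 hours. But a twofold head start is only one doubling, a few hours for this yeast, and two days with a feed allow growth to become limited by nutrients and surface capacity. All the squares also share a serum coating and 10% FBS. Seeding may contribute, but I would expect the media's support of growth to dominate.

The media also have colour. Phenol red in RPMI absorbs near 550 nm, enough to distort an inoculum as light as OD 0.15 if read against water. Zeroing on each complete medium, or diluting from a stock measured in PBS, removes that problem.

Silicone and its serum film can retain crystal violet, and acetic acid will release some of it. To create your difference, that background would have to differ by 0.6 absorbance units after correction, which is implausible with cell-free squares carried through each matching medium.

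Report that YPD gave twice the crystal violet-stained biofilm biomass of glucose-supplemented RPMI at 48 hours, both with 10% FBS (1.2 versus 0.6, or 50% less in RPMI), with the interval from your three cultures. That figure describes overall biofilm formation, including cells and matrix, rather than a growth rate, and it is the right one for choosing a medium.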